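Reading quickly, I'd have concluded that the androgen receptor does nothing for stress granules, the RNA and protein clumps that stressed cells form. Under the customary heavy stress, knocking it down changes nothing. But with a receptor blocker and mild stress, assembly is delayed. The heavy treatment probably swamps its contribution.

My other reading was on bacterial sensor kinases. Mutants with much reduced enzyme activity can operate a cellular reporter perfectly, because what remains is sufficient, and important residues get dismissed. Assaying the purified enzyme corrects this. Both tests ask so little that a real handicap costs nothing.

Now for my own job.

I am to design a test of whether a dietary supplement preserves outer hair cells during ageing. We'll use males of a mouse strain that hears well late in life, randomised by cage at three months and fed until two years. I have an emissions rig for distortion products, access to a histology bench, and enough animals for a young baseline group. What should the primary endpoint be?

If I choose a functional endpoint, I need it to worsen as the controls lose cells, and one with ample reserve won't. Emission amplitude would be my reporter, and cell number my enzyme activity. Both diet groups could look young, and I'd discard a supplement that really saves cells. The granule work suggests softer tones, which may help, but spare capacity is only one possible explanation in the ear. The kinase remedy of measuring directly is safer.

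The fact to design around is that well-hearing mice can reach old age with barely altered emissions and only about 25 to 55 percent of their outer hair cells at the corresponding places. Since the apex can empty first, I mustn't sample just the base. My endpoint will be apical and middle outer hair cell density, as a percentage of the young baseline at each position. I'll count 100-micrometre fields along phalloidin and myosin VI whole mounts, blind to diet, and report emissions separately.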